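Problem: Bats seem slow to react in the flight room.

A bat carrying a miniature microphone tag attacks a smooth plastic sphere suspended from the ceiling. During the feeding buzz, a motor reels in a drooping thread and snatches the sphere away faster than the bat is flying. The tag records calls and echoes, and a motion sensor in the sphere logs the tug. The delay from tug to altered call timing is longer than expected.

The likely cause is a clock started too early. The sensor responds while the thread tightens and turns the sphere, but a turning sphere returns nearly the same echo. That interval gets counted as reaction time and may rival it in length.

To correct this, filter the tag audio to the bat's call band and take its envelope. Stack the segments following successive calls side by side, converting delay to range with range = 343 m/s × delay / 2. Find the point of the V where the sphere stops getting nearer and starts receding, and measure the change in call timing from there. Exclude unclear turns.

Use the sensor to grade each tug by removing gravity and taking root-mean-square acceleration over 500 ms from the first transient. Do not integrate it to find position, because tilt mixes in gravity, and do not borrow a fixed offset from another rig.

To verify the diagnosis, confirm that echo level and slope barely change during the sensor's lead. If responses appear at or before the reversal, also report latency from the first slope change.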